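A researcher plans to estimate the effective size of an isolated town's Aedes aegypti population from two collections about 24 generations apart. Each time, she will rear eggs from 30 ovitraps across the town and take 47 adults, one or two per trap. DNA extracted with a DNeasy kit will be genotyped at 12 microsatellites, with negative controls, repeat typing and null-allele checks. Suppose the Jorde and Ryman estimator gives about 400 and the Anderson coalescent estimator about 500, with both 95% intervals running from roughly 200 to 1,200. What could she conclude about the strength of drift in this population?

I start from what both estimators measure, which is allele frequency change beyond that expected from sampling. Two samples of 47 contribute a standardised variance of about 1/47, or 0.021, which the methods allow for. An effective size near 450 adds about 24/900, or 0.027. With negligible drift, I would expect only the sampling term and probably an infinite upper limit, so the finite intervals indicate a real signal.

Could siblings supply that excess? Eggs in one trap often share a mother, and relatives make a sample noisier than its count suggests. But explaining the whole signal would require each sample to behave like only about 20 independent mosquitoes. Taking one or two from each of 30 traps prevents that. Even if every same-trap pair were full siblings, the added variance would be roughly 0.008, moving the estimate to around 600 or 650, well inside the intervals. The likely effect is smaller.

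She can conclude that the effective size over this period was several hundred, plausibly 200 to 1,200. Drift is measurable but modest, removing roughly 0.1% of heterozygosity per generation, or 2 to 3% over 24 generations, with a plausible range of about 1 to 6%.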